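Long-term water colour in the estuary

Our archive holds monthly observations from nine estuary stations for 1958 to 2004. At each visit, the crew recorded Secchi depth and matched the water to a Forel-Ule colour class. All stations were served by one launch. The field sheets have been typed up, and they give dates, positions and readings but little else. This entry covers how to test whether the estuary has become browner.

1. Check whether the sheets numbered the Forel (1-11) and Ule (12-21) sets separately, then mark values outside 1-21 as missing. Postpone outlier screening, which could remove correct early high readings.
2. Tabulate yearly maxima and shares of blanks, 11s and classes 12 upwards. Crews carrying only Forel tubes logged brown water as valid-looking low classes, so adding Ule tubes mimics browning.
3. Repeat for Secchi depths of 2 m or less, where high classes are likeliest. This cutoff is only a guide, so adjust it using full-scale years.
4. Multiply each year's turbid sample count by the share of comparable samples reaching 12 in full-scale years. Finding almost none where many are expected indicates a probable cap, even without documentation. Consider green blooms, which can be turbid below 12.
5. Test trends only from when Ule classes appear consistently. Drop capped periods whole, since removing only turbid rows favours clear water. If little remains, analyse Secchi depth.
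6. Compare periods at matched Secchi depth, station and season, because a ceiling lifting everywhere at unchanged transparency implicates equipment. Report how exclusion changes the trend.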